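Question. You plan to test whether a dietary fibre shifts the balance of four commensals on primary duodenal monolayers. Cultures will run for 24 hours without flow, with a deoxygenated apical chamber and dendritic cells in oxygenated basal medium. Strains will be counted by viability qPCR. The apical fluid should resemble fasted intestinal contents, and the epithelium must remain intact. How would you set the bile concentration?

Model answer. A tolerance limit is needed for cells that will live in a mixture, so the surroundings used for testing matter. Removing those surroundings often removes protection too. Unheated SDS detergent readily inactivates free hantavirus, for example, but can fail to disinfect infected cells, possibly because the lysate shields the virus.

A sterile bile series would be the cleaned-up test here. It could set the limit too low, and the resulting bacterial overgrowth could confound the fibre comparison. In this model, fasted-state bile and commensals can each ruin the epithelium separately while sparing it jointly. This is unexplained and needs confirming for each donor and consortium.

I would therefore titrate with bacteria, dendritic cells and hypoxia already in place, using 0, 2, 4 and 8 mM conjugated bile salts at 4:1 with phosphatidylcholine. I would adopt the dose closest to 4 mM whose viability and Lucifer Yellow permeability match hypoxic wells without bile or bacteria. Bile-only and bacteria-only wells would aid interpretation, but would be allowed to fail.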